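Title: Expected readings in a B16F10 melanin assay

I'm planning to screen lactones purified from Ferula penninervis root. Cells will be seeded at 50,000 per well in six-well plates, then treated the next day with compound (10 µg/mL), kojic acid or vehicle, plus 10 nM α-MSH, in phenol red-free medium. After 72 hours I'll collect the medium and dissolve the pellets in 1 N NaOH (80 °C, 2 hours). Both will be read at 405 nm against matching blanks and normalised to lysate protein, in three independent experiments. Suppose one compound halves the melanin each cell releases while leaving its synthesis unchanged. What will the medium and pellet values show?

The first thing I would check is whether treated and vehicle wells contain comparable numbers of cells. Plant lactones can be cytotoxic at 10 µg/mL, and fewer cells would mean less melanin in the medium. Your protein normalisation largely handles this, although imperfectly, because melanin accumulates over 72 hours while protein is measured at the end. To mimic a halving after normalisation, cell loss or the change in growth would have to be substantial, and it would show in the raw protein values. It would also not readily produce a matching gain in the pellet. Nothing in the effect you propose requires such toxicity.

The other issue is that medium and NaOH lysate differ in volume and optical background, so their raw absorbances are not interchangeable. Your matching blanks and phenol red-free medium deal with the background, and comparing each fraction with its own vehicle control cancels the rest. You only need volume corrections and melanin standards in each matrix when adding the two together.

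You should therefore see medium melanin per unit protein fall to about half the α-MSH vehicle value, while pellet melanin rises by the amount retained, leaving the total roughly unchanged. The pellet's fold increase depends on the starting split. For illustration, 50 units in the medium and 50 in the pellet would become 25 and 75, whereas 20 and 80 would become 10 and 90. Kojic acid should instead lower the total, distinguishing reduced synthesis from your compound's effect on release.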